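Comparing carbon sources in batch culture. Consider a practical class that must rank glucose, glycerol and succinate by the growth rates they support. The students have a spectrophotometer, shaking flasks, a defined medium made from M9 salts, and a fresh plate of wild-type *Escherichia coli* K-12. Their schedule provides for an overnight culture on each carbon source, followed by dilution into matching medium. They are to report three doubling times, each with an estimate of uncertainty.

A preculture is useful when it adjusts the physiology of cells while leaving their genotype alone. That assumption can fail in *Streptococcus agalactiae*, in which one to three overnights in defined medium can enrich mutants of the fatty acid synthesis repressor FabT. That species is best precultured in Todd Hewitt broth, washed, transferred as late as possible, and checked by sequencing *fabT*.

The organism here, however, is *E. coli* K-12. It has no FabT, regulates fatty acid synthesis through other proteins, and is routinely grown in M9. The concern does not apply, and the scheduled preculture is the right preparation because it induces the enzymes needed for each substrate. The class should proceed as follows.

1. Pick three separate colonies and use each to inoculate M9 containing each carbon source.
2. Shake overnight at 37 °C, allowing extra time for the slower cultures if necessary.
3. Dilute into warm medium of the same composition to an OD600 of about 0.02. Fill flasks to no more than a fifth of their volume so that aeration is adequate.
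4. Zero the instrument with sterile medium and take readings every 20 to 30 minutes. Dilute any sample that exceeds its linear range.
5. Plot the natural logarithm of OD against time. Fit the straight section, leaving out any lag and the approach to stationary phase.
6. Calculate doubling time as ln(2) divided by the slope, and report the mean and standard deviation of the three replicates.

Differences among the resulting values can be read in the ordinary way, as effects of carbon source. A short lag after preculture on the same substrate is expected from enzyme induction and gives no reason to sequence the cultures.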